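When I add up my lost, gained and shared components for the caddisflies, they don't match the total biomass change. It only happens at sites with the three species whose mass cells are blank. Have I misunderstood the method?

Your understanding is probably fine, and the blanks are the likely culprit. The components must add up exactly, provided they and the total use the same species and masses. Total change equals the biomass of gained species, minus the biomass of lost species, plus the change in shared species.

Most likely, the blanks are being handled differently in different parts of the calculation. A spreadsheet often treats a blank as zero, whereas code may drop the whole row. For example, a species weighed in the first survey but blank in the second can count towards the first total, yet drop out of the shared component. Alternatively, if your total comes from weighing the whole sample, it includes animals that your components leave out.

To check, remove those three species from both surveys at one affected site and recalculate everything, including the total, from the remaining rows. It should balance. If it doesn't, look for duplicate or misspelled names, formula ranges that stop at a blank, or losses being subtracted twice. A bulk-weighed total will still differ somewhat from one built from species masses.

The fix is to decide lost, gained or shared from the counts, then fill in the missing masses. Use your own specimens of the same species and stage if you can, or otherwise a published length to mass regression for the genus or family. Match the basis of your other values, meaning dry or wet mass and larvae without their cases. Flag these as estimates and rerun with them halved and doubled to see whether the conclusion changes.

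If there is no defensible estimate, exclude the three species at every site in both surveys and say so. Don't enter zero for an animal that was present, because the sums may then balance while showing a false loss or gain. A check column of total change minus the summed components will catch any future mismatch.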